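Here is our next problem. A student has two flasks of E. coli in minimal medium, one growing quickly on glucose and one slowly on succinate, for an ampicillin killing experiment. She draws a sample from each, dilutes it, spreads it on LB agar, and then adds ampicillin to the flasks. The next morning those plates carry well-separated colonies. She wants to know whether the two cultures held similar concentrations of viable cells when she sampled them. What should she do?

She should count the colonies. You might hesitate, because minimal medium, ampicillin and rich agar can be a troublesome combination. When a β-lactam has damaged cell walls, some survivors that would recover in their own liquid medium fail on a plate. Fast cultures can lose far more of them than slow cultures do, and then slow growth looks more protective than it is.

But listen to the order of events. She sampled, she plated, and only then did she add the drug. The cells on these plates never met ampicillin. Healthy E. coli from minimal medium form colonies perfectly well on LB.

So choose plates with roughly 30 to 300 colonies. Divide the count by the volume spread, in milliliters, and by the dilution expressed as a fraction. If she spread a tenth of a milliliter of a hundred-thousandfold dilution, each colony stands for a million colony-forming units per milliliter. Average any replicate plates and compare the flasks, allowing for ordinary counting error. That answers her question.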